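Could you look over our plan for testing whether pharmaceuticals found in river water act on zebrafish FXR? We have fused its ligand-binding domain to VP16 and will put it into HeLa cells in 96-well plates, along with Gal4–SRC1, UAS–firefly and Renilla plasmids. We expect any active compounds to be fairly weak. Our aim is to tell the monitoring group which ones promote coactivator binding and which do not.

Your mix leaves FXR dependent on whatever RXR the cells contain. That can make weak agonists look inactive, even though Gal4 anchors the assay to DNA. Cotransfect RXRα without either fusion domain, starting near 5 ng per well. The requirement is unconfirmed for zebrafish FXR, so compare several doses, including none, at equal total DNA. Use vehicle and both strong and weak agonists of the fish receptor, normalizing within each mix. Adopt the smallest dose that gives dependable induction before you report any river contaminant as negative.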